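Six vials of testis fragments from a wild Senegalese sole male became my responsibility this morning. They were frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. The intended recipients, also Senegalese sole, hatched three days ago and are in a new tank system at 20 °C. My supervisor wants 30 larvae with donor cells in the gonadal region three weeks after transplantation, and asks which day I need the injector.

The date will matter more than anything else I decide today. I want these larvae just entering metamorphosis, at about 5.2 mm. I could probably get a needle into them within a few days, and their undeveloped immunity makes that tempting. But I would expect only about a tenth or fewer to incorporate cells, against about a quarter if I wait. Very young larvae are also more prone to die regardless of injection. Waiting until metamorphosis is ending would lose the advantage again.

At 22 °C the right stage comes around day 10. Our new system has no records, so I will estimate 220 / 20 = 11 days after hatching. That rule is untested, and the optimum itself is not tightly mapped. I will therefore reserve days 10 to 13 and measure a sample every morning from day 8. An eye starting to shift will not disqualify a larva, whereas complete settlement will.

If I assume 70% survival, I need 30 / (0.70 × 0.27), or about 159 recipients. I will inject 200 to be safe.

Only once the fish are ready will I thaw the fragments, dissociate them and stain the cells with PKH26. After anaesthetising larvae for a minute in MS-222 at 75 mg/L of seawater, I will place about 13 nL in each peritoneal cavity, using a needle ground to a 40–60 µm opening. They will go into four tanks of 50 at about 20 °C, beside tanks of uninjected siblings.

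Three weeks on, I will view those siblings first to learn what autofluorescence looks like. Then I will count recipients with labelled cells in the gonadal region and divide by the total examined. I will give my supervisor survival for both groups separately. Whether the positives ever produce this male's gametes will need testing at maturity.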